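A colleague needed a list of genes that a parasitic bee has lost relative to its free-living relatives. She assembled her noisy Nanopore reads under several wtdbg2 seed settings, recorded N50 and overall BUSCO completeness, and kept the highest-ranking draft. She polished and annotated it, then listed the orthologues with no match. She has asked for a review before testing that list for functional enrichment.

Some apparent losses may be sitting in the rejected drafts. Ordinary and homopolymer-compressed k-mers can recover different regions, which a ranking by totals conceals. She should compare BUSCO identifiers between one run of each type and align them for spanned breaks. If they complement each other, she should apply quickmerge with the more complete draft as query. Improvement is not guaranteed, so completeness and contiguity must both rise at matched polishing, without bloating or extra duplication. She should then polish, reannotate and check the remaining absences against the reads.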